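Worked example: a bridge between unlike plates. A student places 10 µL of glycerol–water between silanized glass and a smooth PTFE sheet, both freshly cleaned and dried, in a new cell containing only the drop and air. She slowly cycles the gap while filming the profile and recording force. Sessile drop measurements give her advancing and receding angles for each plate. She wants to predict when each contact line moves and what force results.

Most people would first assign each plate its measured advancing and receding angles, and here that is correct. Those angles can fail when one plate is infused with oil, which may travel along the bridge and form a pinning ridge on the other. This cell has two dry solids and no oil supply, so no such ridge can form.

Proceed in the usual way. Hold each contact radius fixed while its angle lies between that plate's two limits. During stretching, let the line retreat once the angle falls to the receding value. During compression, let it spread once the angle reaches the advancing value. At each gap, solve for the shape at constant volume. A plate shows an angle plateau whenever its line is moving, although a short stroke may leave one line pinned throughout.

Calculate F = −2πγR sin θ + πR²γ(1/R₁ + 1/R₂), with the solution's ordinary surface tension γ and the contact radius R, angle θ and signed principal curvature radii at one plate. Compare the result with the recorded force.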